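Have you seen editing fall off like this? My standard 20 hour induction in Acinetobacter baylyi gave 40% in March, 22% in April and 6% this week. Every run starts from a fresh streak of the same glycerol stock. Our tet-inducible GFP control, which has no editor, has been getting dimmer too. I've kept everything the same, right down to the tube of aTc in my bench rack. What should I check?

My best bet is that your aTc has degraded. It is light sensitive, and months in a bench rack would explain both the falling editing and the dimmer GFP. Since that control has no editor, the problem lies in something they share.

1. Make fresh aTc, from new powder if the old bottle was also left out. A 1 mg/mL stock in ethanol or DMSO works well. Keep small, foil-wrapped aliquots at minus 20 °C.
2. Split one GFP culture into no inducer, old aTc and fresh aTc at your usual concentration. Add a fresh series of about 25, 50, 100 and 200 ng/mL, and read fluorescence per OD after four to six hours and again at 20 hours.
3. If fresh aTc restores GFP, discard the old tube and repeat your standard editing run with the cultures shielded from light.

If both stocks give dim GFP, try a new batch of medium and fresh selection antibiotic, if you use one. After that, sequence tetR and the promoters and rebuild from verified DNA, although two strains failing together makes a genetic cause unlikely.

Run the GFP control alongside future inductions so you can catch a weak one before paying for sequencing. Any comparisons that depend on the runs since April are worth repeating, because the effective dose was probably changing.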